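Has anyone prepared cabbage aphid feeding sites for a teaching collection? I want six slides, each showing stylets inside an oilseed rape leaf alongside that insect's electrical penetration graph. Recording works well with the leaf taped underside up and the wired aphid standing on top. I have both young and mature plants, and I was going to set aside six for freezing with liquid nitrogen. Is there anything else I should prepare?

Prepare a holder that flips over, and grow more plants. In your present layout the nitrogen would hit the aphid, which tends to fling it off and take the stylets out of the leaf.

Strap the leaf, still on its plant, against an access hole, and fasten the gold wire to a contact on the same holder. After the aphid gets a foothold, turn the assembly slowly until the insect is underneath. Make sure the waveform persists, then pour on the side now facing up, so that the leaf shelters the aphid as both freeze. Heap on powdered dry ice straight away and snip the leaf into 95% ethanol at −78.5 °C. Keep it even if the body falls off, as the stylets can stay behind.

Six slides will take at least 12 to 18 freezes, plus some for dissection mishaps, since half or more will still lack stylets.

The gain from flipping hasn't been measured, and the experience behind it is with thin melon leaves. Mature rape leaves could freeze through too slowly, so start with thin young ones and compare retention and tissue quality with each pouring direction.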